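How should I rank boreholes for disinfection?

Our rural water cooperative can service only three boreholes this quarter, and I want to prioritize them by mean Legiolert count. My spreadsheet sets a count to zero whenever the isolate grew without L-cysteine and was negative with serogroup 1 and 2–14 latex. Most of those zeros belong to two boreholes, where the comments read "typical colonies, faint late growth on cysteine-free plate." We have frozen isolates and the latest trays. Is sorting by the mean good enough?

Sorting now could put two contaminated boreholes at the bottom of your list. Certain environmental L. pneumophila manage faint growth without cysteine, even on repeat passage, and are also latex-negative. Your rule would erase their counts.

Restore those values, flag them as presumptive L. pneumophila, and settle their identity before ranking. Revive the isolates for duplicate MALDI-MS, accepting an identification with at least one score over 2.00. For the retained trays, pellet 1 mL of well fluid (13,000 × g, two minutes), resuspend in 200 µL of water, heat (95°C, ten minutes), and use 1 µL per 10 µL mip qPCR.

Keep the count if either test identifies L. pneumophila, and seek agreement between them above an action level. Enter zero only after the sample's other positive wells and dilution trays also fail confirmation. Leave unresolved older samples flagged, and rank with and without them to see whether your top three change.

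Nobody knows how widespread these strains are, so the plate comments alone cannot confirm your two boreholes.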